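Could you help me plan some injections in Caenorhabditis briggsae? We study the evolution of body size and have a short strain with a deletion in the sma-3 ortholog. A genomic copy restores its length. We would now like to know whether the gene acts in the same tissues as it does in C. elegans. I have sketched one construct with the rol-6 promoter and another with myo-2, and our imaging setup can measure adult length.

I would change the design, because it could produce a false species difference. In C. elegans itself, rol-6 and dpy-7 promoters can give no Smad rescue despite being functional in the hypodermis.

1. Make elt-3 your lead hypodermal driver, and confirm its expression pattern in C. briggsae with a reporter. Keep rol-6 for a direct comparison. Results are inconsistent even among C. elegans labs, so you need to establish the ranking in your species.
2. Inject each driver separately, then combine each hypodermal construct with your pharyngeal construct. Add a marginal-cell driver if available, since myo-2 covers only muscle. Do this even if rol-6 alone achieves nothing, because its effect may emerge only with pharyngeal expression.
3. Start several lines from fluorescent larvae. Measure synchronized adults once carriers and non-carriers are all laying, determining that time for your strain.
4. Express gain as 100 × (carrier mean / non-carrier mean − 1), with native-promoter rescue as your benchmark.

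If elt-3 rescues partly, or a mixture outperforms the pharyngeal drivers, you have evidence that the hypodermis can contribute in this species too.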